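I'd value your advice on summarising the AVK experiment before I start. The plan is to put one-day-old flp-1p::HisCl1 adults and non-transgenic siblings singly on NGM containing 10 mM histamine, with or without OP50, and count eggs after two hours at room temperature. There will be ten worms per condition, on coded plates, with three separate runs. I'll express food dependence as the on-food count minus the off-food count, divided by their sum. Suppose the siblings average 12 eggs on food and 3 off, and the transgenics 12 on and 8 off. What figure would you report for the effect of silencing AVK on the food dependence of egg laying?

The sibling index is (12 − 3)/(12 + 3) = 0.60, and the transgenic index is (12 − 8)/(12 + 8) = 0.20. Attributing that difference to silencing requires that neither histamine nor the transgene produces it alone.

Histamine is present in both groups, so any general effect is shared. C. elegans is not known to use it as a transmitter, 10 mM is a standard, well-tolerated dose, and the siblings retain a fourfold response to food. The transgene is not shared, but HisCl1 has little activity without its ligand. To explain the result, the array alone would have to nearly triple off-food laying while leaving on-food laying unchanged. That is unlikely, although histamine-free plates would provide an easy confirmation.

Timing could dilute the effect if silencing took up much of the assay. Histamine generally acts within minutes on plates, however, which is small beside two hours and would, if anything, make the estimate slightly conservative.

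The figure to report is a fall in the food-dependence index of 0.40, from 0.60 to 0.20, equivalent to a reduction of about two-thirds on this index. Because each worm experiences only one condition, the index should be calculated from group means within each run, with an interval on the difference between genotypes. The four egg counts belong alongside it, since they show that silencing AVK raises off-food laying from 3 to 8 eggs while on-food laying stays at 12.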